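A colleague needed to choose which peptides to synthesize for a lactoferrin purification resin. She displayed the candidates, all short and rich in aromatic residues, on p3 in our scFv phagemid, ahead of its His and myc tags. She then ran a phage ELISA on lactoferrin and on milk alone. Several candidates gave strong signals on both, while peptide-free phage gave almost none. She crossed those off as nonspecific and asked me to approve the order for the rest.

A phage ELISA reports on the whole fusion, linker included. A hydrophobic peptide joined to roughly 25 residues of tags and spacers can bind blocked wells even when the peptide itself is selective. Her clean control lacks that combination, so she may have crossed off her best ligands. Another blocker would only test the same fusions again.

I would hold the order and rebuild the candidates as signal peptide, peptide, three alanines and p3, deleting the tags and amber codon by inverse PCR. She should titrate both versions at matched virion concentrations on lactoferrin and milk-only wells, with peptide-free phage for each vector and anti-phage detection.

Any candidate that loses its background and still binds lactoferrin goes back on the list. Persistent background calls for checking plastic and milk components, and only lost target binding justifies a longer spacer. The evidence for this effect comes from one peptide in one vector, so her own comparison must decide. Finally, she should confirm selectivity with synthetic peptides on the resin, where rankings may change.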